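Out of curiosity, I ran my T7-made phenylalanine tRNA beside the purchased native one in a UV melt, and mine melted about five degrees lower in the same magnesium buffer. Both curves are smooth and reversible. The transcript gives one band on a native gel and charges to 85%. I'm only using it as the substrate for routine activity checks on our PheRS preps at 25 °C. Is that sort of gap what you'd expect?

Yes, about five degrees lower is what I'd expect. A T7 transcript lacks the modified nucleosides that improve stacking and stabilise the folded core of native tRNA, so it normally melts a few degrees earlier, with the exact gap depending on magnesium and salt.

A reversible melt, one native gel band and 85% charging all indicate a well-folded substrate, and at 25 °C you are comfortably below the transition. Carry on using it for your PheRS checks. Its kinetic constants may differ a little from those of native tRNA, so compare enzyme preps using aliquots of the same transcript batch, refolded the same way.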